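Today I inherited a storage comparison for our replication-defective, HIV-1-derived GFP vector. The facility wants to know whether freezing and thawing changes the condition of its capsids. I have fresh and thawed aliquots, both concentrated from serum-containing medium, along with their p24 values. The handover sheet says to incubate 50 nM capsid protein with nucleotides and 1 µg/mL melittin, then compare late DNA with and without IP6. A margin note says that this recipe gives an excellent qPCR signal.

Reverse transcription can start at a lower melittin dose than is needed to make it depend on IP6. An excellent signal therefore tells me that nucleotides get in, but little about whether I am testing the capsid. Below about 2.5 µg/mL at this input, late DNA may form without supplement, perhaps because leftover envelope holds the core together. Fresh and thawed vector could both look sturdy for that reason.

I need to settle the dose before comparing storage conditions. I'll keep capsid protein at 50 nM in 50 mM Tris at pH 7.5, 100 mM NaCl and 1 mg/mL albumin, with 5–8 µM of each dNTP and 1.65 mM total ribonucleotides plus equimolar magnesium. Both materials will get 1, 2.5, 5, 10 and 20 µg/mL melittin. The essential part is running every dose both with 40 µM IP6 and without it. I'll add tubes lacking melittin and tubes lacking dNTPs, then incubate for 16 hours at 37°C.

After measuring early and late products, I'll divide supplemented late copies by unsupplemented late copies. Where the latter match the no-dNTP background, I can only record a minimum ratio. I want one dose where both materials have reached a high plateau and still make ample DNA with IP6. My first guess is 10 µg/mL.

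Should late DNA persist without IP6, I'll first check that it needs dNTPs, since vector stocks can carry transfection plasmid. Then I'll see whether extra melittin lowers it while sparing the supplemented reaction. That pattern would implicate incomplete membrane disruption.

I shouldn't treat 2.5 µg/mL as a safe cutoff. Its support is only qualitative, the membrane explanation is unproven, and serum lipid in our concentrates could shift it. I'll recheck whenever the melittin lot or vector preparation changes.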